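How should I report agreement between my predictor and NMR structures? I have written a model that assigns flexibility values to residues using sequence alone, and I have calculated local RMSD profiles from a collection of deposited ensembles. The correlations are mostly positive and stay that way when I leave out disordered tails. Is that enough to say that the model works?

Not yet. Simply recognizing loops earns positive correlations, because they usually vary more even inside folded regions. Predict secondary structure from sequence and set helix = 1, strand = 2, coil = 3. Even established predictors can fail to beat this rule. For every protein, compute Spearman's correlation with RMSD for your model and for the rule, averaging tied ranks. Claim added skill only if the paired differences favor you in a Wilcoxon signed-rank test. For a realistic upper reference, score a structure-based simulator such as CABSflex identically, expecting roughly 0.7.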